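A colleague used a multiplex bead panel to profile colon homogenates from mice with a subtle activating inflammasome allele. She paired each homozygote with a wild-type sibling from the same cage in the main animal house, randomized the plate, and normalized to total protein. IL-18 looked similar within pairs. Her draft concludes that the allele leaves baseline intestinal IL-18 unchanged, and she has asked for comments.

Most people would first add more pairs, but every added mouse brings commensals that induce IL-18 and can conceal a subtle allele. Sharing cages only equalizes that background. Removing microbes nearly eliminates it, while mutant-driven production can continue.

She should call her result inconclusive and repeat the panel on both genotypes, raised germ-free and in standard housing. She should test whether the genotype gap widens germ-free, and blot for cleaved IL-18 before claiming increased maturation. This approach has limited validation, so she must verify the drop in her own germ-free controls.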